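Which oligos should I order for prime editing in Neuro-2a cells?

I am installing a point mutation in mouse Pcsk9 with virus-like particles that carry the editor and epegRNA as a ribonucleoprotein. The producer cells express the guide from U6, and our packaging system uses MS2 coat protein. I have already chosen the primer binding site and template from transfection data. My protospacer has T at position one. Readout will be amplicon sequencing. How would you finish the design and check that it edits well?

Most people would stick a G in front of the T, because U6 favors starting on G. For particle delivery, skip that habit and keep the spacer 20 nucleotides long. At some loci, that one additional base cuts editing by a factor of roughly three to five.

An epegRNA binds Cas9 more weakly than a regular guide and is often what limits a particle's activity. A protruding G seems to make packaging worse, and it might also delay target opening and nicking. Your transfected cells kept making fresh editor and guide, whereas cells given particles must manage with what arrives.

Order the native 20-mer adjoining the PAM, T included. If you can, also order one where the T is swapped for G and the other 19 bases stay put. Get the G-plus-20 version as a benchmark. Before submitting, assemble each on the plasmid map, because some overhangs, vectors and programs slip in a G automatically.

Give each guide just one MS2 hairpin, in stem-loop 2 of the scaffold, since additional copies can hurt. Add the same silent changes near your mutation if possible, to reduce its removal by mismatch repair.

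Make and concentrate the three preparations in parallel. Run a dilution series of each with replicates and equal particle inputs, then sequence about 72 hours later. Score efficiency as reads with the intended edit and no indels over total aligned reads, and pick your winner from the unsaturated doses. Do run this test: the advice comes from a small set of cell-culture targets, and starting bases may differ in transcription.

If editing is still disappointing, give recipient cells either guide plasmid or editor plasmid the day before the particles. Improvement with the guide alone means guide supply is limiting. You can then measure guide per particle using RT-qPCR spanning the spacer and 3′ extension, divided by particle number from a capsid ELISA.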